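How much of a measurement belongs to the stock in which it was made?

In cultured fly cells, two clock proteins can be slow to enter the nucleus, which looks like biological timekeeping. Some sublines, however, probably just have too little of a transport factor. Supplying that factor shortens their delay.

In wheat, a DNA marker is located by asking whether it survives in lines missing part of a chromosome. One standard line retains some supposedly deleted markers, possibly on another chromosome, so they get mapped to the wrong place. In each case, a peculiarity of trusted material passes for a finding.

**Exercise**

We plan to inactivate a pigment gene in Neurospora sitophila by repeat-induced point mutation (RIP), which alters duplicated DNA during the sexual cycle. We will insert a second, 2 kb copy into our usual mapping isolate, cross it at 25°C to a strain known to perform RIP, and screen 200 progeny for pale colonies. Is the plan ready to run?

**Solution**

The host earned its place through mapping, which never tested its ability to mutate repeats. Stocks can lack functions that nobody asks of them. Like the wheat line, this one is trusted through familiarity, and like the fly cells, it must supply machinery of its own. If it cannot, we may find no pale colonies and wrongly decide that the gene is unnecessary for pigment.

The fly remedy of supplying what is missing may not carry over, because RIP acts before the parental nuclei fuse. In N. crassa, the largely RIP-deficient Mauriceville isolate gains about 5 mutations per cycle against about 135 in proficient strains, and a proficient partner does not rescue it.

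Our isolate may be sound, but it needs checking first. Sequence rid, a gene central to RIP, in each parent. Run a pilot cross and examine repeats inherited specifically from the host. If they gain clustered C-to-T or G-to-A changes, proceed. Otherwise, build the duplication in the proven partner.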